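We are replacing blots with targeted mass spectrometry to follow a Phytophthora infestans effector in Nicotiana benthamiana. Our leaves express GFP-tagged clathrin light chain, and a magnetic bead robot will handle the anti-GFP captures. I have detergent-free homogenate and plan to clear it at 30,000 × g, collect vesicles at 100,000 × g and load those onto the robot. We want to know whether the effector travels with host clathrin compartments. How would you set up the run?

Load the 30,000 × g pellet, resuspended without detergent, as your primary sample. Effectors co-purify mainly from it and only weakly from the subsequent 100,000 × g pellet, even when both contain bait and effector before capture. Plant clathrin probably lingers on larger compartments, so coated vesicle size is a poor guide. Changing the detector cannot recover what you discarded.

The evidence is mostly qualitative and covers few effectors. Give the faster pellet its own well, match the starting tissue, and compare eluates for total effector and effector per captured bait.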